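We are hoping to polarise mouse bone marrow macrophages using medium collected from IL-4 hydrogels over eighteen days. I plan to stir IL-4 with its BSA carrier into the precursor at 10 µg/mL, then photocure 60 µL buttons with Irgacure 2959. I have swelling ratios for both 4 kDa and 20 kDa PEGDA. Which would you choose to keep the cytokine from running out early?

Choose 4 kDa, but introduce the IL-4 only after curing. At your concentration, exposure to initiator radicals can leave almost no detectable release. A looser mesh is unlikely to rescue it, and you cannot assume that BSA protects it.

Make the buttons from 10% PEGDA, 0.5% Irgacure and 5% 3-sulfopropyl acrylate potassium salt, with ten minutes at 365 nm away from oxygen. The anionic monomer holds positively charged cytokine, which can extend useful delivery from days to weeks.

Give them five days in PBS at 37 °C, sterilise, and rinse three times. Leave each in 300 µL of 2 µg/mL IL-4 for 24 hours at 37 °C. Estimate uptake from the depleted solution against a gel-free control.

Release into 1.2 mL of serum-containing medium, exchanging all of it at 2, 4 and 6 hours, daily to day five, and every two to five days afterwards.

IL-4 differs between species, so verify the duration with yours. Test day-eighteen medium on macrophages beside fresh cytokine at the same concentration and blank-button medium.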